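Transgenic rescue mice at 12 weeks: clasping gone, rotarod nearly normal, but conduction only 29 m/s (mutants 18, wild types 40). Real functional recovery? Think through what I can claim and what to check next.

This looks like real but partial recovery. I've regained 11 of the missing 22 m/s, or half the deficit. Nearly normal behavior fits, because strength depends more on having connected, conducting axons than on their speed, and clasping and rotarod both saturate. Assuming blinded scoring and adequate numbers, I can claim substantially improved motor function with partial restoration of conduction at 12 weeks. If the transgene was active before onset, "rescue" is safer than "recovery", which implies reversal.

First I should check that limb temperature, age and background matched, since a cool leg or a 1 mm distance error can shift velocity by several m/s. I'll also compare body weights, which affect rotarod, and plot individual mice, because 29 could hide a mixture of full and poor responders.

If it holds, my best bet is that myelin is still thin or internodes are short. I'll pull CMAP amplitudes and dispersion from the existing traces, then add grip strength and beam walking. Semithin sections will give axon counts and g-ratios, and teased fibers will give internode lengths. Uniformly thin myelin would suggest inadequate expression, while mixed normal and abnormal fibers would suggest mosaicism, so I'll save the opposite nerve for transgene staining.

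I should report "clasping gone" with the test duration, since mildly neuropathic mice may close their legs only after several minutes. If my test was brief, I'll film one continuous six-minute suspension, with ethical approval, and compare hindlimb angles with wild types at 1 to 2 and 4 to 5 minutes.

Before taking tissue, I'll reserve some mice from all three groups for six months to see whether the benefit lasts.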